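## Aldehyde timing and copper killing

In *Mycobacterium tuberculosis* cultures, otherwise nontoxic methylglyoxal strongly increases killing when added together with copper. Another aldehyde, para-hydroxybenzaldehyde (pHBA), increases killing when added 24 hours before copper.

Practical experience is that swapping these schedules can reverse the effect: methylglyoxal pretreatment leaves more survivors than copper alone, and simultaneous pHBA appears to reduce killing. Pretreating with every aldehyde, or adding every aldehyde with copper, can therefore hide a sensitizer or make it look protective.

One untested explanation is that methylglyoxal pretreatment induces aldehyde or copper defenses. A rival is that methylglyoxal forms copper-binding products in the medium. Why simultaneous pHBA appears protective is unknown.

## Give each aldehyde its own schedule

To sensitize strain H37Rv in Sauton minimal medium, use these schedules:

- Add freshly diluted methylglyoxal together with copper, at a dose that is nontoxic alone.
- Add 1.2 mM pHBA 24 hours before copper.

Both work, although their advantage over the opposite timing rests on experience rather than a measured side-by-side comparison.

Use several copper concentrations, because sensitivity varies between runs. Include time-matched untreated, copper-only and aldehyde-only controls, and plate after 10 days at 37°C.

## Check both timings in a new system

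For a new aldehyde, strain background or medium, split one culture. Add a nontoxic aldehyde dose either 24 hours before or together with partly lethal copper. Give both arms copper at the same time, include controls for each timing, and repeat independently.

Use whichever schedule leaves fewer survivors than copper alone, and report both. If both work, use either. If neither does, confirm that copper alone leaves countable survivors, then vary dose and lead time before rejecting the compound. This detects a timing effect, not its cause.

## When a shared schedule is right

Sensitization on these schedules is established for these two aldehydes in the H37Rv background in Sauton medium. Do not assume that the same timing holds for other compounds, strains, media or stresses, or during infection.

When comparing strains with one aldehyde, give every strain the same schedule, because different timings would confound the comparison. Pretreat with every aldehyde when asking what prior exposure does to the whole culture, although any protection could come from the cells or the medium. When asking whether an aldehyde can increase copper killing, add methylglyoxal with copper, add pHBA 24 hours earlier, and try both schedules for anything new.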